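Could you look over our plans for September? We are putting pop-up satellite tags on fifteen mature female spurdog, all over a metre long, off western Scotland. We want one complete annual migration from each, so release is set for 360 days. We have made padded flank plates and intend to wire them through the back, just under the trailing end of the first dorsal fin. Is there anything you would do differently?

I would shift the plates forward so that the front wire goes through the cartilage at the first dorsal spine's base. Your site offers only thin muscle, which wires can work through, costing you tags a little over halfway round the migration.

Rehearse on a metre-long carcass, dissecting it to confirm that you clear the hard spine and vertebral column. At sea, pass the front needle flank to flank through that firmer cartilage, and the rear one parallel through muscle. The supporting evidence is still thin, so check whether any early tags surface with their plates attached.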